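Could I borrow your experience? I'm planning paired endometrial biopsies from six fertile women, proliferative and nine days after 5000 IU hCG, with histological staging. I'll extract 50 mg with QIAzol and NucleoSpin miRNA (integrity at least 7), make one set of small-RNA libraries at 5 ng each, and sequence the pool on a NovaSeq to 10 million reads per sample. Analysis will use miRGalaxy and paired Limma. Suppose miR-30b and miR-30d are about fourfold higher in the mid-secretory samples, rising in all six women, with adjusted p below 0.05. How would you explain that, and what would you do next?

I'd read that as a real rise in miR-30b and miR-30d as the endometrium becomes receptive. Nine days after hCG is about a week after ovulation, so the likeliest explanation is progesterone-driven secretory differentiation, particularly of the epithelium.

Could the library preparation or counting produce it? Ligation and PCR do favour some microRNAs, but you're comparing each sequence with itself across samples prepared together, sequenced in one pool and counted identically, so those preferences largely cancel. A bias would have to follow cycle phase, and I see no reason it would. Low input adds noise mainly for rare species, whereas the miR-30 family is abundant and should be well covered at 10 million reads. That noise wouldn't give a fourfold rise with all six women moving the same way.

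Next I'd measure both by RT-qPCR in a new set of paired biopsies and localise them by in situ hybridisation. Then I'd see whether progesterone induces them in oestrogen-primed endometrial organoids, and whether their predicted targets fall in the mid-secretory tissue.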